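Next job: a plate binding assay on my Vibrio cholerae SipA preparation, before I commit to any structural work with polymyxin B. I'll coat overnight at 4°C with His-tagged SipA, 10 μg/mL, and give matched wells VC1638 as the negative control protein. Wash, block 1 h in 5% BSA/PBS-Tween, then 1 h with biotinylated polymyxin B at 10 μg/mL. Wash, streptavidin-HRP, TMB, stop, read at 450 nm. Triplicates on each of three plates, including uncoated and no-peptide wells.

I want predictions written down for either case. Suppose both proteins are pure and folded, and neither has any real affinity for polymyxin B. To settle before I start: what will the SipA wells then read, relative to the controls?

Colour develops wherever streptavidin-HRP survives the washes, which normally requires biotinylated peptide to be held in the well. Polymyxin B is cationic and amphipathic, so a little will stick to plastic and protein, but BSA and Tween limit this, and all wells get the same block.

Could SipA hold the conjugate by its biotin instead? That would need a pocket tight enough to retain biotin through washing while leaving it available to streptavidin, which itself buries most of the molecule. Such pockets are rare, nothing suggests SipA has one, and a His tag does not supply one. I don't expect any signal from that route.

My prediction is that the SipA wells will read at background, about the same as the VC1638 and uncoated wells given peptide. As a rough guess, that means an A450 of 0.05 to 0.2, depending on development time, with the no-peptide wells at or slightly below this. Small differences may appear, but there should be no substantial, reproducible SipA excess across the three plates.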